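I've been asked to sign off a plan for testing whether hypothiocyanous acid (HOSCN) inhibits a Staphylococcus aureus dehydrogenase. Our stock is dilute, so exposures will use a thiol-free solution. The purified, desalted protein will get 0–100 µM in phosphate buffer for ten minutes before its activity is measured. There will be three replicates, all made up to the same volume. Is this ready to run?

Larger additions could mimic inhibition by diluting the protein, but the equal final volumes rule that out.

What makes me pause is choosing a liquid for what it lacks and assuming that potency will follow. In a living culture that can fail, since other ingredients may react with the agent and the cells adjust to what they grow in. S. aureus COL is a case in point: 250 µM HOSCN stalls it for about two hours in LB, yet does little in low-thiol RPMI with iron and glutamine. Something similar here would make a vulnerable enzyme look insensitive.

That difference is unexplained, but it needs either medium components acting on the oxidant or cells responding to the medium. These tubes hold purified protein in phosphate, with neither growth medium nor cells, so the ordinary chemical argument applies. I'll approve the buffer and run the 0–100 µM series as written.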